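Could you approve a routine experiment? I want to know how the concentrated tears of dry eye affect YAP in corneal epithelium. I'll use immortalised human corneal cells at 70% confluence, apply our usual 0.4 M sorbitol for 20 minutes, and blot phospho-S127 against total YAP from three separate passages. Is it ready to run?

Your dose comes from laboratory habit, while your question concerns a particular body fluid. Cells may adapt to a modest disturbance with one set of signals and meet a severe one with another, moving the same readout in opposite directions.

An extra 400 mOsm/kg far exceeds the rise usually measured in sampled dry-eye tears. You will probably see more phosphorylation, and might report inhibition that those tears would never cause.

YAP can reverse in just this way. Sorbitol at 0.2 M or above raises its phosphorylation, yet 0.1 M, about the increase in regenerating mouse colon, can reduce it via OXSR1 and turn on target genes. Not every laboratory finds this, and corneal cells need their own test.

Before running, obtain osmolalities for affected and healthy tears, and use the difference in mOsm/kg as your added sorbitol in mM. Test that beside 0, 0.05, 0.1, 0.2 and 0.4 M, keeping time and density fixed. Confirm any drop in phosphorylation with CTGF and CYR61 transcripts, then repeat at matching osmolalities with sodium chloride, the main salt in tears.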